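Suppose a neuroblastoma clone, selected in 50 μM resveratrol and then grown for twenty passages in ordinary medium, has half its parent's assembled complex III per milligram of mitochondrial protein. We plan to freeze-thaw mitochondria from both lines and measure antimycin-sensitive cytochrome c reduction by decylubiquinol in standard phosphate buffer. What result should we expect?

Resveratrol alongside a subtracted rate might give you pause, since a compound that competes for substrates can make a blank unrepresentative. In this assay it can raise the antimycin-insensitive rate while the total is steady, probably by transferring electrons nonspecifically. That mimics inhibition until the two rates are plotted separately.

But it has to be in the cuvette to do so, and twenty passages in ordinary medium will have diluted it to nothing. Expect roughly half the parent's activity, provided the remaining complexes work normally. Measure initial rates within the range that is linear with protein, subtract each line's antimycin blank as usual, and read a reproducible drop as lower complex III activity.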